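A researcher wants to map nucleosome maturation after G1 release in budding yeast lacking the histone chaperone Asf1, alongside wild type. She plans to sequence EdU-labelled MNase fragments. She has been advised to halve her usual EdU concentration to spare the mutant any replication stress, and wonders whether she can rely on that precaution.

1. Can halving the dose be counted on?

No. Lowering exposure is a sensible first attempt, but no particular reduction is known to guarantee normal replication. The concern comes from qualitative evidence in cac1Δ, where labelling suitable for wild type may activate the checkpoint and severely disturb S phase. It has not been established for asf1Δ.

2. How can she tell whether her dose is acceptable?

She should release both strains with that dose and with none, follow DNA content cytometrically, and preferably blot for Rad53 phosphorylation. Each labelled culture is judged against its own unlabelled partner. Sequencing alone could present stress from the analogue as a failure of assembly.

3. What should she do with the answer?

If the mutant is equally late in both conditions, she should look to the strain itself or its synchronization. If EdU adds a delay or checkpoint signal in either strain, she should reduce exposure again and retest, or label both with isotopes, accepting about a third of the enrichment and loss of the newest chromatin. If neither is disturbed, she should use the halved dose for both.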